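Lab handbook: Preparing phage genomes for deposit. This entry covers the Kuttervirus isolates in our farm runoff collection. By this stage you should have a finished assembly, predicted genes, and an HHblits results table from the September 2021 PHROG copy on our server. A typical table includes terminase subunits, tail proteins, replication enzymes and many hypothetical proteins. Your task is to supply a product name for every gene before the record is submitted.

1. Accept family matches at probability ≥80% and E-value ≤1e-4. These establish membership only, so a misnamed family passes easily.
2. List duplicates of normally single roles, because they expose suspect names. Of two small terminase subunits, favor the one adjoining the large subunit.
3. Search all profiles against pdb70, since checking only unknowns misses wrong labels. Consider probability >80% and E-value <1e-3, and reject whole-protein claims based on one small domain.
4. Read the neighbors to see which function fits their pathway. Position alone is insufficient, because phage genomes are mosaic.
5. Override even a very strong hit's label when structure and context agree on another function. Expect this for phrog_800, whose "terminase small subunit" lies far from the terminase pair, among nucleotide metabolism genes, and matches deoxynucleoside kinase structures. Write "putative deoxynucleoside kinase", since the support is computational. Keep supported labels and mark unresolved ones uncertain.
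6. Confirm that relatives share the arrangement and that another gene fills the vacated role. Shared labels are not independent evidence.
7. Record the original label, release and evidence, because later releases may differ.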